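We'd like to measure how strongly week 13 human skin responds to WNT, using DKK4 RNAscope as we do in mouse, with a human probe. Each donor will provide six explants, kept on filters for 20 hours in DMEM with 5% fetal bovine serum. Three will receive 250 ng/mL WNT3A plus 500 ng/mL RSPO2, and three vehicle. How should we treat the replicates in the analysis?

Any analysis needs a measurable signal, and a readout chosen in one species can prove silent in the next. DKK4 does so in uncultured human fetal skin, where even placodes stain at background, for unknown reasons. If you were comparing native specimens, you would be analysing noise.

All your samples will be cultured, though, and half stimulated under conditions known to induce human DKK4. Expect weak signal with vehicle and a clear increase with treatment, which is the very response you want to measure.

Go ahead with an ordinary paired design. Count dots per cell with the same settings throughout, average the three explants in each condition, and calculate the treated-minus-vehicle difference for each donor. Report the mean difference and its confidence interval, with donors as your independent replicates.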